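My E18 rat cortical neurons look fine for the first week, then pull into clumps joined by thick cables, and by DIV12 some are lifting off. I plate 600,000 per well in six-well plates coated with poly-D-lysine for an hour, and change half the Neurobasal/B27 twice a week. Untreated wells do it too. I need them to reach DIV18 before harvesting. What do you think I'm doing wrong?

Your coating is probably failing, letting the neurites pull cells together as they mature. Your density and feeding schedule are reasonable.

1. Strengthen the coating first. Use fresh, high molecular weight poly-D-lysine at 0.1 mg/mL in borate buffer, pH 8.5, overnight. Rinse three times with water, then add 5 µg/mL laminin for two hours at 37°C.
2. Check for glial overgrowth. If clumps sit on spreading flat cells, add 1 µM AraC around DIV3.
3. If peeling starts where you pipette, feed slowly down the wall with warm medium, never exposing the cells.

Compare old and new coatings on one prep, and you should know by DIV12. If both clump, try 0.05% polyethyleneimine, thoroughly rinsed, and another B27 lot. Filling the spaces between wells with sterile water limits evaporation through DIV18.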